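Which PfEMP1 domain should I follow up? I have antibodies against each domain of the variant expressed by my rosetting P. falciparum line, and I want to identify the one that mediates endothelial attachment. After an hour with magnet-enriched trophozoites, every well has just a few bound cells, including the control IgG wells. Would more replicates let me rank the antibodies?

You first need binding to inhibit. Enriched rosetting parasites clump together instead of attaching. Coculture unpurified rings with the endothelium overnight, without heparin, so contact comes before rosetting. Then test which antibodies reverse established adhesion within an hour, since overnight blocking separates domains poorly. The attachment is delicate, so clear unbound cells by resting the slide upside down on supports in warm, bicarbonate-free RPMI for 30 minutes. Reports from different labs conflict, so confirm that your control IgG wells clearly exceed a nonbinding line before ranking anything.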